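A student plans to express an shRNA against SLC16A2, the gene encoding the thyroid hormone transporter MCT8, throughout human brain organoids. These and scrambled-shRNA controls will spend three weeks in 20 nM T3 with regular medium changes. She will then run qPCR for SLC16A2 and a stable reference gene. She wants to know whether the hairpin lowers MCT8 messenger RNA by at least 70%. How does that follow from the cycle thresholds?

Expecting lower expression is hazardous when T3-responsive genes stand in for hormone uptake, since prolonged silychristin treatment raises them in cultures like these. Here the measured RNA is the hairpin's own target, and its abundance is the whole question. Successful knockdown must lower it.

With perfect doubling, a starting quantity N becomes N × 2^Ct at the detection threshold. That threshold is fixed, so N is proportional to 2^(−Ct). Dividing by the reference gene cancels differences in input, making normalized abundance proportional to 2^(−ΔCt), where ΔCt = Ct(SLC16A2) − Ct(reference).

Dividing again by the scrambled control gives the fraction remaining, R = 2^(−ΔΔCt), where ΔΔCt = ΔCt(hairpin) − ΔCt(scrambled). Knockdown is 1 − R. A reduction of at least 70% therefore requires R of 0.30 or less, equivalent to a ΔΔCt of about 1.74 or more.

She should verify that both primer pairs amplify with nearly 100% efficiency, include controls without reverse transcriptase, and compare within each of several independent batches. If ΔΔCt consistently reaches 1.74, she should accept the hairpin as meeting her target.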